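If one fault can fool all your tests, their agreement is worth little. Take a yeast mutant that bursts, is sensitive to a wall-targeting drug and constantly signals stress. Three votes for a weak wall? All three register strain, which retained glycerol can also cause, probably by pushing harder from inside.

Or take mouse tissue that stains negative for both a repeat protein and its tag. Each stain needs exposed target, and the protein possibly adopts a shape that both miss. Denature an extract, and there it is.

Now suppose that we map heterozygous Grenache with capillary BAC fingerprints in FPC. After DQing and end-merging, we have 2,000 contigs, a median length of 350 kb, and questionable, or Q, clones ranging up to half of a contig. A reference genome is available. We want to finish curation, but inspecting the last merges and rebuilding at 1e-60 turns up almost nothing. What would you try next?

Count the kinds of evidence we've used. There's only one, so a single deception would pass every inspection. Shared bands stand in for overlap just as strain stood in for weakness. Unrelated regions that match strongly can join in the very first build and stay joined, and we'd declare the map clean.

Sequence is our denatured extract. But with thousands of contigs, we also need to know where to look. The DQer leaves Q-rich contigs behind, and about 20% or more can indicate chimerism. Rank by that fraction, adding random low-Q contigs to test it, since reports from other labs are mixed. Then align repeat-masked BAC ends to the reference, and split where at least two clones support each of two chromosomes.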